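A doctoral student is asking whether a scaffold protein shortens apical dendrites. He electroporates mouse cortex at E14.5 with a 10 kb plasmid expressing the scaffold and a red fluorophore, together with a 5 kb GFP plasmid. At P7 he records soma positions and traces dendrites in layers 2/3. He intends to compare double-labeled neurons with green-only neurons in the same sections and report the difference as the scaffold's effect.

**Question 1. Would shorter dendrites in the double-labeled cells establish an effect?**

No, because the groups probably differ in birthdate and depth. One might expect the large plasmid to dilute out and persist only in early-born, deep neurons. It actually favors later-born, superficial ones, whose apical dendrites have less distance to cover to the pia. The likely reason is that large DNA stays near the ventricular surface during the pulses, whereas small DNA also reaches older, departing cells. Those become his deeper, green-only controls. Expect overlapping groups separated by a few tens of micrometers.

**Question 2. How should he redesign the experiment?**

The decisive change is to make the reporter, the scaffold construct and an inert control construct all about 10 kb, then compare scaffold and control animals. He should verify similar supercoiling by running uncut samples on a gel and keep the stocks cold. Mass concentration should scale with length, up to about 4 µg/µL overall, so 1.5 µg/µL each would suit a matched pair. Making the original pair equimolar would leave its bias.

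To study normal dendrites in staggered cohorts, he should mismatch lengths deliberately. For bright, distinct colors, he can use about 2 µg/µL of a small Cre-switchable two-color reporter with 15–25 ng/µL of a larger Cre plasmid, which preferentially switches superficial neurons. Each Cre stock needs titrating between hemispheres until color counts are similar. About 150 ng/µL can abolish the unswitched color and dim the other.

**Question 3. How can he verify the design?**

The supporting data are sparse, particularly for supercoiling, and no equation converts length into depth, so he needs a pilot. He should measure soma-to-pia distances and compare color groups within each brain, counting each animal once, since field strength and embryo age vary. Size-matched reporters should co-express with no offset. Exchanging fluorophores tests whether the general dimness of deep cells explains any apparent separation.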